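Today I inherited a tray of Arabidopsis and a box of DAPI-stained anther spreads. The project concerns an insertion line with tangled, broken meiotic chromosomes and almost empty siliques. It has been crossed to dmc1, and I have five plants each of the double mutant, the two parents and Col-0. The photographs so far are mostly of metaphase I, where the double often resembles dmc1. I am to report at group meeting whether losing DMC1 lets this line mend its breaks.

What would a broken univalent look like in these photographs? It might look perfectly normal, since cohesion could keep the pieces lying against the sister. Anaphase I won't settle it either, because centromeres stay joined. I need cells whose sisters have parted, and Arabidopsis carries damaged meiocytes that far.

So I'll spread more buds until I have at least 50 or so cells per genotype between anaphase II and early telophase II. Metaphase II gets its own column, as do metaphase I and anaphase I. For every plant and stage I'll work out the fraction with fragments, noting bridges and fragments per cell too. Whole chromosomes distributed unevenly don't count as broken.

If the fraction climbs between divisions more than it does in dmc1, I'll suspect concealed damage. The cohesion explanation isn't directly tested, and unresolved links might also snap, so I must measure that gap here.

I'll say "repaired" only with dmc1-like late cells and evidence that breaks form. Seed counts should back that up by approaching dmc1. Widespread late fragments would mean "milder, but still defective".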